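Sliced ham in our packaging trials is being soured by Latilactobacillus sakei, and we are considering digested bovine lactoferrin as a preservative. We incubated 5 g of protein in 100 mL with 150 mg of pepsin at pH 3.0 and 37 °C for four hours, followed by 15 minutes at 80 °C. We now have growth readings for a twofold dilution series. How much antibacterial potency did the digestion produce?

The 80 °C step lies between the digestion you are asking about and the material you measured.

Let M be the minimum inhibitory concentration (MIC) of the unheated digest, and let f be the fraction of potency surviving heat. Inhibition then takes 1/f times as much material:

Heated MIC = M/f.

Your readings cannot separate these two unknowns, however often you repeat them. Nor does lactoferricin's heat tolerance establish that f equals one, since other components may supply the activity. The loss can be around twentyfold, but that estimate is too thinly supported to substitute for measurement.

To obtain M, divide a new digest in two. Inactivate pepsin in one portion by slowly adding 1 M NaOH, with stirring, to a stable pH of 8.0. Heat the other as before, equalise pH and salt, and assay both using one endpoint. It follows that:

Heated MIC/unheated MIC = 1/f.

Values of four or more in independent digests point to heat damage, whereas a single dilution step is noise. The unheated MIC answers your question.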